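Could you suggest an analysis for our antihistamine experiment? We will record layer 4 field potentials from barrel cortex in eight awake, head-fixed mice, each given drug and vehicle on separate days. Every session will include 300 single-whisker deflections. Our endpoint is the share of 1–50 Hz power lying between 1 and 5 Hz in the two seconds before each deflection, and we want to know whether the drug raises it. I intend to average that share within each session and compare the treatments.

The usual approach is to divide 1–5 Hz power by 1–50 Hz power, and its flaw appears when that ratio is used to predict single-trial whisker responses. In awake mouse barrel cortex it understates how predictable those responses are, and choosing the numerator band for each recording raises held-out variance explained by about half.

Your endpoint, however, is the 1–5 Hz share itself. You are not predicting an evoked response, so there is no predictive information to lose. The conventional ratio measures exactly the quantity you are asking about.

Go ahead as you intended. Compute a power spectrum from the two seconds before each deflection, sum the power from 1 to 5 Hz, and divide by the sum from 1 to 50 Hz. Average across trials to get one drug value and one vehicle value for each mouse. Keep the band at 1–5 Hz in every session, run a paired comparison across the eight mice, and report the mean difference with its confidence interval.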